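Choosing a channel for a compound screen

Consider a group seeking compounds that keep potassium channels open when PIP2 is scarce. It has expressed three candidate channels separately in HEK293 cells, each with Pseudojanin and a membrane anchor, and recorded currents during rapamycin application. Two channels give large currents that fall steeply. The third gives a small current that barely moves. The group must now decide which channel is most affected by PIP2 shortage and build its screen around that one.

The customary approach is to pick the largest fractional fall, which wrongly assumes that the phosphatase is idle until recruited. Pseudojanin is active throughout expression. Together with its anchor, it can all but eliminate a highly sensitive current, such as KCNQ1/KCNE1, before recording begins. The third candidate could therefore be the most sensitive.

The deciding measurement is made between cells, in the absence of rapamycin. Express each channel with anchor and either active or phosphatase-dead Pseudojanin. Record 10–25 fluorescent cells per group at a fixed time after break-in, imposing no minimum current. Convert currents to densities by dividing by capacitance, and at each voltage calculate:

Basal inhibition = 1 − (mean active density / mean dead density)

A value near zero permits the ordinary rapamycin ratio, judged against time-matched dead controls. A value near one means that most current was already lost, and an acute screen on that channel may need a voltage-sensitive phosphatase. Published experience is inconsistent, so measure this value in the screening cells before rejecting any candidate.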